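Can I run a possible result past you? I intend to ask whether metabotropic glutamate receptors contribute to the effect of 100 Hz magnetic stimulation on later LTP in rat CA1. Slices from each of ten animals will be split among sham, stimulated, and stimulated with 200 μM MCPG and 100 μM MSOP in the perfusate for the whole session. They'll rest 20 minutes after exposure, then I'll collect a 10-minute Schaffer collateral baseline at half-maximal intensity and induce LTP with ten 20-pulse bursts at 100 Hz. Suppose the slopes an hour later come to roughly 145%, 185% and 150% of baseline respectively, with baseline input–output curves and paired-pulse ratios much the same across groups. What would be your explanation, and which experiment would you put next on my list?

If I ended up wrong here, I would suspect that the blockers had acted on LTP itself. Similar input–output curves and paired-pulse ratios make altered baseline transmission unlikely, but cannot reveal what happens during the tetanus, when the drugs are still present.

How large would that effect need to be? To explain the whole drop, the blockers would have to remove about 40% of ordinary potentiation, taking sham slices to roughly 125%, or lower if the effects are additive. MCPG can impair CA1 LTP under some conditions, but ten strong 100 Hz bursts should drive largely NMDA receptor-dependent potentiation, which usually survives it. The return to almost exactly the sham level also fits selective loss of the enhancement. I therefore think general suppression is the less likely explanation, although these three groups cannot exclude it.

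My explanation would be that magnetic stimulation primes the synapses for greater LTP, with metabotropic glutamate receptors contributing to the extra potentiation. Next I would run sham and stimulated slices, each with and without blockers, expecting sham plus blockers to stay near 145%. After that, I would compare blockade during exposure only with blockade during induction only, to find when the receptors are needed.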